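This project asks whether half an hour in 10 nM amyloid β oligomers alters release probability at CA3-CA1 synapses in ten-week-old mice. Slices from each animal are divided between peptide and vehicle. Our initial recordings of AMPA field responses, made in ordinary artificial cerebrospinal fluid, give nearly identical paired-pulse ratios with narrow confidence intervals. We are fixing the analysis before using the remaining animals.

These ratios were read through AMPA receptors that were free to desensitize during amyloid exposure. If oligomers desensitize them at rest, the first pulse may depress the second response less, offsetting the fall expected from increased release. Narrow intervals cannot exclude that bias. The idea has not been replicated, and findings on whether desensitization ordinarily lowers the ratio conflict, so our controls must test it.

**Primary analysis.** We will compare FM1-43 destaining rates between treatments within animals. This bypasses the receptors and takes priority in any disagreement. Conclusions will apply only to 10 nM, because release can rise at low doses yet fall at higher ones.

**Secondary analysis.** Both arms will equilibrate in 100 µM cyclothiazide, a desensitization blocker, for at least 10 minutes, with identical solvent and timing. We will compute mean second slope over mean first slope at 25 and 50 ms, before and 30 minutes after treatment, and compare the changes. Parallel slices without cyclothiazide will distinguish its effects from drift.

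**Reporting.** A flat ratio alone will be described as not excluding altered release.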